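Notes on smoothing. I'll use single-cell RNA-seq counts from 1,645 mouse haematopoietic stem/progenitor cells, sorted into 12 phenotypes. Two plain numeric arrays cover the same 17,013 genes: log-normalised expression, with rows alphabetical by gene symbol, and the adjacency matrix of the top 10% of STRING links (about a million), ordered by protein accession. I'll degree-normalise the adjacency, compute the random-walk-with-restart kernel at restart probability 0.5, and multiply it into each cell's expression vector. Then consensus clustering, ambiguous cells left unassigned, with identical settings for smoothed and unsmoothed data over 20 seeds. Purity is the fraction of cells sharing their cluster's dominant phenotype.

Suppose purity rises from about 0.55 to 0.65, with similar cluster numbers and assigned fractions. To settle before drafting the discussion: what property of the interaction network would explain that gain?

The obvious explanation is functional modularity: interacting proteins tend to be co-expressed, so borrowing from neighbours fills dropouts and sharpens lineage programmes.

But could averaging over any similar graph do as much? That depends on whether real interactions enter the calculation, and here they don't. Expression is ordered by gene symbol, the adjacency by protein accession, and plain arrays multiply by position. The dimensions match, so no error appears, yet nearly every gene sits on another gene's node. I would be smoothing over STRING's topology with effectively shuffled labels.

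Purity could still rise. At restart 0.5, each gene keeps at least about half its own signal, while mixing in unrelated genes changes the noise and the distances between cells. Repeating over 20 seeds only repeats the mismatch.

So the rise from 0.55 to 0.65 would be a generic smoothing effect, and I can't credit it to interaction biology. Before drafting, I'll put both arrays in the same gene order, assert that the identifiers match, and rerun against several label-permuted networks. Only a gain beyond those would support a role for the real links.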